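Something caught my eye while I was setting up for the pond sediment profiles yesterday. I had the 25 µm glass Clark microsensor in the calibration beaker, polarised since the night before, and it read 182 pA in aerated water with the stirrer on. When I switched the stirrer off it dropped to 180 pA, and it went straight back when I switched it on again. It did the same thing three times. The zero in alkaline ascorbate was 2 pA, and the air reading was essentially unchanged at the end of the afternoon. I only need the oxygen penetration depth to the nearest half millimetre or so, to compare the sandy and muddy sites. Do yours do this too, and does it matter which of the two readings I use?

That is normal for a Clark microsensor, and either reading will do. The sensor consumes a little oxygen, so still water becomes slightly depleted around the tip and stirring replenishes it. Your change is 2 pA in a 180 pA span, or about 1%, which is typical for this size. The low zero and steady air reading also indicate a healthy sensor.

I would use the unstirred 180 pA, since porewater is still, with 2 pA as the zero. The choice rescales concentrations by about 1% and makes practically no difference to the depth at which oxygen runs out.

For the comparison, steps of 100 to 200 µm and three to five profiles per site are a good start. Use the same cutoff throughout, such as 1% of air saturation. Locating the sediment surface is the larger uncertainty, especially on sand, so watch the tip touch down through a hand lens with a light from the side.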